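A gene editor would naturally assume that Cas9 guides must sit beside its preferred DNA motif, NGG. Yet Cas9 also recognises NAG weakly, which can suffice for a useful nick in prime editing. Search only beside NGG, and those guides never reach your list.

Likewise, someone counting mammary progenitors may score only wells with a visible organoid. Cells that make small clones then go uncounted, although replating the apparently empty wells shows that many contain cells able to form colonies.

Both rules are drawn from conspicuous successes, and the survivors seem to vindicate them.

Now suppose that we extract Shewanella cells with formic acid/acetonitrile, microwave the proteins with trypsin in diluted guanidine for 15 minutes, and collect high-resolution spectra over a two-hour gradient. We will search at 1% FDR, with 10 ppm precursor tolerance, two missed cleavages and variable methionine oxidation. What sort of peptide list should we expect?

Again we have decided beforehand what may count, so the answer will echo our assumption. Two missed cleavages is our NGG, and long, incompletely cut peptides are our invisible clones. After so short a digest they can be the majority. Expect a thin list of deceptively well-cut peptides, and many unassigned spectra that you might blame on the instrument.

The size of the loss is particular to this preparation: allowing five typically multiplies the count by about 2.4. Your list can't show that, so plot the raw masses of every fragmented precursor. Open the search to about 6,000 Da, with length and charge to suit. Try limits from two to five at constant FDR, further if needed, and settle where the count levels off.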